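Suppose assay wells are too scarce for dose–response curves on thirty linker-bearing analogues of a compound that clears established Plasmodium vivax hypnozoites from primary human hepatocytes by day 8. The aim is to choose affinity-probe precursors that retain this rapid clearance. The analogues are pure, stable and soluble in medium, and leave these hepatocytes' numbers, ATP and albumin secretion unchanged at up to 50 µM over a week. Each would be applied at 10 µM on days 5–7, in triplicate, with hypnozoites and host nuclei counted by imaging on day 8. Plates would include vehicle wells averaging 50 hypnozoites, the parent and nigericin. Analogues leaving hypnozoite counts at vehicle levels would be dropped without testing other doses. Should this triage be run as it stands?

The costly mistake would be discarding a useful precursor, so I need to know what a vehicle-level count could hide.

A short imaging assay can miss compounds that kill slowly or leave dead hypnozoites in place long enough to be counted. That would worry me in a search for new drugs. Here, though, the parent clears established forms by day 8, and that speed is the very property I want to retain. An analogue that acts later has failed the criterion. The parent on each plate will show whether this schedule reveals clearance, with nigericin as an independent check.

Could one concentration mislead me? A linker might weaken binding or reduce entry enough that an analogue works only above 10 µM. I would lose it, but something with no effect after days at that concentration is an unattractive starting point for a selective probe. The same goes for one the hepatocytes rapidly inactivate. Activity at lower doses that vanishes at 10 µM would need an explanation such as precipitation, and these compounds are soluble and stable.

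Host damage could mimic clearance, but cell numbers, ATP and albumin secretion are unchanged at five times the dose for longer than this exposure. Counting nuclei will also reveal cell loss in the infected wells.

Are there enough parasites? Three wells give about 150 hypnozoites, with counting noise near 12, or 8%. Even if well-to-well variation doubles that, substantial clearance should be easy to distinguish from vehicle. I might miss a small effect, but I am not selecting for small effects.

None of these risks justifies spending scarce wells on extra doses or later readouts. I would run the triage as it stands and drop the analogues that leave counts at vehicle levels.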